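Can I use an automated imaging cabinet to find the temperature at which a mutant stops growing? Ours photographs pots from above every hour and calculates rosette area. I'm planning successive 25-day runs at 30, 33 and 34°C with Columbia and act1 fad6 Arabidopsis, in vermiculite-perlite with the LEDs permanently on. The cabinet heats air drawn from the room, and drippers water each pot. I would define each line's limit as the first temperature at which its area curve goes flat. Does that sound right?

**Accepted answer:** A flat curve in that cabinet wouldn't be enough to establish a limit. Heating room air lowers its relative humidity, and above about 32°C these lines need something like 80% or higher to grow for weeks in pots. Nobody should treat that anecdotal figure as exact, but your two hottest runs fall in the range it covers. The cause is unsettled too. Leaves may lose water faster than roots deliver it, or the mix may just be drying.

Aim for at least 80%, and simply select it if the cabinet allows. If you would have to buy a module, test the need first:

1. Raise a few seedlings of each line per treatment. Seven days at 17°C is one adequate way to establish them.
2. Give one set ordinary air and drippers, another ordinary air and sub-irrigation, and a third at least 80% humidity and drippers.
3. Keep all three at 34°C for 25 days, recording the temperature at the plants in each set.
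4. Count new leaves.

If the sets do equally well, leave the cabinet alone. If sub-irrigation fixes the growth, change the irrigation. If everything stalls, try a lower temperature. If growth continues only in humid air, humidify the real runs.

You could try a portable humidifier or clear vented covers, but whether they do the job here is an open question. Covers can also trap heat and fog your images. Verify temperature and humidity at rosette level before loading the experiment, and keep logging afterward.

Match the vapor pressure deficit across runs as well. Air at 34°C and 80% has a deficit of about 1.06 kPa, which corresponds to about 75% at 30°C.

Real heat limits remain in moist air. The fad3 fad7 fad8 triple mutant, for instance, dies after prolonged exposure to 33°C. Assign a limit to your line only if its curve flattens with high humidity and adequate water confirmed.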